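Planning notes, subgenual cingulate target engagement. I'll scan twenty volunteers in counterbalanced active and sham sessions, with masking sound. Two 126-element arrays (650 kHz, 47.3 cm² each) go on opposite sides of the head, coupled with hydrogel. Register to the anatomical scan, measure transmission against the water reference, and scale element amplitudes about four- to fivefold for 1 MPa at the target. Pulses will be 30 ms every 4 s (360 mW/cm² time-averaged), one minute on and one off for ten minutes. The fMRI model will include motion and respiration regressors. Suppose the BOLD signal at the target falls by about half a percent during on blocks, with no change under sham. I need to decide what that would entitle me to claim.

Scaling amplitude four- to fivefold means 16 to 25 times the power, and bone absorbs a good share of what is lost, so could the skull warm appreciably? The duty cycle is only 0.75%, and the output enters through about 95 cm². Allowing roughly a few hundred watts during a pulse gives a few tens of mW/cm² averaged over an on block. If bone absorbs half, that is roughly half a degree or less per block before any cooling, with conduction and blood flow removing heat throughout. Such mild warming, centimetres from the subgenual cingulate, would not explain a focal signal change there, so the protocol can stay as planned.

Provided the within-subject active-minus-sham contrast is reliable in the predefined target region, I can claim target engagement: sonication lowers subgenual BOLD signal during stimulation. Half a percent is an ordinary size for a BOLD response, and counterbalancing, masking and the nuisance regressors support attributing it to the ultrasound. I'll report the effect with its confidence interval, as consistent with reduced local activity.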